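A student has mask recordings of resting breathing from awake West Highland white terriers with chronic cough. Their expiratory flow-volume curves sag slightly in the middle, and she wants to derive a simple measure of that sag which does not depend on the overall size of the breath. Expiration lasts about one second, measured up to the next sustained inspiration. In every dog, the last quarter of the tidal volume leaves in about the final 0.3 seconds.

The sensor records flow Q against time, and exhaled volume is its running integral. A small portion of volume, ΔV, therefore takes a time of about ΔV/Q to leave. A flow-volume curve gives equal space to equal portions of volume, however long each one takes.

This matters when late flow is tiny. In severe bronchial collapse, a dog may empty rapidly and then spend most of expiration on the last bit of air. The curve compresses that period, and plots against time are needed to measure it.

Here the last quarter of the volume takes about three tenths of the time. Its average flow is 0.25/0.3, or roughly four fifths, of the average for the entire expiration. These dogs have no drawn-out tail, so the ordinary curve represents their breaths fairly, and the student can derive the conventional index from it.

A sag means that flow partway through the breath is low relative to the peak. To compare the same stage in large and small breaths, choose the point where half the tidal volume has left, and call the flow there EF50. Multiplying all flows by a constant multiplies both EF50 and peak expiratory flow, PEF, by that constant. The ratio PEF/EF50 therefore cancels overall scale and grows as the middle of the curve sinks.

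To apply it, she should take these steps.

1. Check the baseline and mask seal, and choose five to ten regular breaths from each dog.
2. Integrate each expiration to obtain tidal volume, and plot flow against exhaled volume.
3. Read PEF, interpolate EF50, and divide the first by the second.
4. Report each dog's median with a representative curve, since the position of the peak also affects the ratio.

The result describes the sag she asked about. It does not establish its cause, since bronchitis can produce scooping, and it does not exclude collapse.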